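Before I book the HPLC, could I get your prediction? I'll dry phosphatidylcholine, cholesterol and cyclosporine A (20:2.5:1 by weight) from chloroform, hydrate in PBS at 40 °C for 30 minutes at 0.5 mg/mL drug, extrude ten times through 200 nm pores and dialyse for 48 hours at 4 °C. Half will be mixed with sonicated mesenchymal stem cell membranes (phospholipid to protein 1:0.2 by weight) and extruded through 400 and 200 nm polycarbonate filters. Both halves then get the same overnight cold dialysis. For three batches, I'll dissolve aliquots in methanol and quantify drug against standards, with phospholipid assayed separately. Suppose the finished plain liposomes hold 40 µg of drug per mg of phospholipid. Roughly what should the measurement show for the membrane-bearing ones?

Methanol dissolution suits plain liposomes because the bilayer disperses and nothing remains to hold the drug. Cell membranes introduce protein, which precipitates and might carry cyclosporine with it. However, 40 µg of drug is about 33 nmol, whereas the accompanying 0.2 mg of protein is roughly 4 nmol, little of it cyclophilin. Methanol also denatures binding sites and dissolves cyclosporine well, so this loss should be negligible.

The extra extrusion could remove drug crystals, but the preparation has already passed ten times through 200 nm pores. Whole vesicles lost on the filters take drug and lipid together, leaving the ratio unchanged.

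Normalising to phospholipid also counts any that the membranes contribute. At roughly 0.5 to 1 mg per mg of membrane protein, they add 0.1 to 0.2 mg per mg of original phospholipid, turning 40 µg/mg into about 33 to 36.

The membrane-bearing liposomes should therefore read roughly 35 µg of drug per mg of phospholipid, closer to 40 if the membranes are protein-rich. That small decrease reflects added lipid, with drug retention essentially unchanged. The HPLC plan is suitable, with precipitated protein spun out before injection.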